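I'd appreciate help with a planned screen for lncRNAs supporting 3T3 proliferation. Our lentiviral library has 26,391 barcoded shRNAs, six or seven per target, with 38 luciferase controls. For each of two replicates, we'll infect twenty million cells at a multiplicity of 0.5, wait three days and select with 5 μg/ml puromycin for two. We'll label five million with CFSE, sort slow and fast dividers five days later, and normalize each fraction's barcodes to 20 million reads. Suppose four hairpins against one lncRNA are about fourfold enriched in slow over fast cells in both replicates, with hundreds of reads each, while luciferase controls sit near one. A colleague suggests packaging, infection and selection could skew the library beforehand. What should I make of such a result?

Packaging, infection and selection will make some hairpins more abundant than others, but the slow and fast fractions are sorted from the same pool after those steps. A hairpin that starts out overrepresented is overrepresented in both, so its starting abundance cancels in the ratio. Skew would matter if it left a hairpin in so few cells that chance decided its distribution. You have roughly eight million infected cells per replicate, or about 300 per hairpin, and about 190 per hairpin at labelling. Some rare hairpins may drop out and cost you hits, but sampling noise is very unlikely to push four against the same target fourfold in the same direction twice. Their read counts are adequate, and the luciferase controls show no general bias between fractions. Agreement among four different sequences also makes an off-target explanation unlikely.

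Treat this as a strong hit, indicating that the lncRNA supports 3T3 proliferation. Go on to test the hairpins individually, confirming knockdown by qPCR and slower division by growth curves or EdU incorporation.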